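Read hastily, a response lost with YAP's S94A mutation proves that this gene regulator needs its partner TEAD. Yet the mutation also weakens association with another partner, SRF. In mammary cells, depleting TEAD itself actually increases some of the responses that the mutant loses.

My other reading concerns antibody mapping. Filling a gap in the HIV envelope's sugar covering should pick out antibodies directed there, but one such mutation also blocks antibodies to the site beside it. Both tools reach beyond their targets, and the targets collect the credit.

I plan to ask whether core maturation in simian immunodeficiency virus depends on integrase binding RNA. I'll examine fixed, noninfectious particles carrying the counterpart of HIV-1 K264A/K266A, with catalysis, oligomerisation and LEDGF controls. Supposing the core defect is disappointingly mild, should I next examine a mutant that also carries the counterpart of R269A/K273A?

That would widen an alteration whose reach I haven't measured. A stronger defect might come from another lost partner, my own SRF or neighbouring antibody site, and I'd read it as greater dependence on RNA. Nor can I borrow the YAP solution of depletion: the candidate is INI1/SMARCB1, whose removal impairs HIV-1 particle production.

In HIV-1, INI1 and RNA need the same C-terminal residues, and each double mutation impairs both similarly. My controls would miss this. For the simian protein it's only a suspicion, so binding comes next. I'll titrate its wild-type domain against TAR RNA and INI1 183–304 at about 100 mM NaCl, then compare mutants below saturation. HIV-1 W235F should keep both interactions and W235E lose both. If my mutants lose both, I can't assign their core defects to RNA alone.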